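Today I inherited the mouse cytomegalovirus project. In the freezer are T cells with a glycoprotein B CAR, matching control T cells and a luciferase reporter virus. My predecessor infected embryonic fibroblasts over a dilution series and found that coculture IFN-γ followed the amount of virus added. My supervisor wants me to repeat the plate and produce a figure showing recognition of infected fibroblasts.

What else in those wells carries glycoprotein B? The progeny virions do, and their numbers follow the dose as well. Free particles can activate this kind of CAR, so even a perfect repeat would leave the question open.

My essential addition is a set of fibroblast-free wells, each holding 50,000 T cells with either no virus or purified virions at 0.5–8 infectious units per cell. I'll sample at 24 hours, running irrelevant-CAR and non-transduced cells in parallel and anti-CD3/CD28 as the positive control. If virions stimulate only our CAR, the legend must attribute coculture IFN-γ to cell-associated antigen, virion-associated antigen or both.

The figure also needs evidence from the fibroblasts themselves. I'll stain them unpermeabilised on successive days and choose a day with plenty of surface antigen. After six hours of coculture, I'll divide supernatant luciferase by that from infected wells without T cells. A ratio above the non-transduced control indicates recent lysis. Staining and CAR-specific lysis together would justify the claim my supervisor wants.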